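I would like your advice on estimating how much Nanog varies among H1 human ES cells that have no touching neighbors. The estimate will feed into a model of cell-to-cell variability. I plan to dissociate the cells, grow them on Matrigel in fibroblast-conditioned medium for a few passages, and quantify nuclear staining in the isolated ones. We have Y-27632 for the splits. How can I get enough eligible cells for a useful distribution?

Move the culture to untreated polystyrene and keep 10 µM Y-27632 in the conditioned medium at all times. Sparse H1 cells attach there and self-renew mostly apart, retaining Nanog. On Matrigel, colonies persist even at that dose, so your distribution would rest on the few stragglers.

Seed about 10,000 dissociated cells/cm² and passage with trypsin-EDTA every 3–4 days, because clusters appear with crowding. Stain the attached cells, exclude any that touch, and give your model the resulting distribution, described as Nanog variation under continuous ROCK inhibition.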